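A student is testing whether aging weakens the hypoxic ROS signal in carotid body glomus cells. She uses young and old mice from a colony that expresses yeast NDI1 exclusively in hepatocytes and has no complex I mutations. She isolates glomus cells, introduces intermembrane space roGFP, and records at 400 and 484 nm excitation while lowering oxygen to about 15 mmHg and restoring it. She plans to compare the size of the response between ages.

**1. When can NDI1 make an intermembrane space recording misleading, and does that apply here?**

The difficulty arises when NDI1 operates in the recorded cells. It faces the matrix and can convert the hypoxic fall in ROS there into a rise, even with complex I present, while the intermembrane space looks normal. These mice express it only in liver cells. Their isolated glomus cells use native complex I alone, so her chosen probe suits her question.

**2. How should she quantify the response?**

She should subtract background, form R = F400/F484, and find ΔR = R(hypoxia) − R(baseline) for each cell, using the value before reoxygenation. After confirming recovery, she should test the probe with 0.1 mM hydrogen peroxide. She can then compare ages, treating each mouse as an independent replicate.

**3. What would a smaller positive ΔR in old mice mean?**

Provided that baseline ratios and peroxide responses are comparable, it would mean that the native intermembrane space signal weakens with age. She can report that directly, without adding matrix recordings to account for the transgene.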